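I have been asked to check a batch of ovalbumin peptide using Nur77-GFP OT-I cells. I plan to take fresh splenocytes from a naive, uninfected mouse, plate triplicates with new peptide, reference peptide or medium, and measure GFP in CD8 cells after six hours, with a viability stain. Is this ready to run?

Autofluorescent dead cells are the obvious concern, but the viability stain lets me exclude them.

I am trusting a reporter to reveal a stimulus, which fails if something erases its contrast with the control. That can happen with expanded OT-I cells seven days after transfer into chronic Toxoplasma infection, where dye dilution against parental-strain controls has to decide instead. The cause is unknown, but the candidates require previous culture, an infection, or time for the signal to fade.

I have none of those. These cells are freshly isolated, have met no parasite, and will be read within hours of stimulation, which is the reporter's textbook use.

The plan can run as written. I will gate live CD8 cells, take medium as the baseline, and compare GFP induction between the two batches.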